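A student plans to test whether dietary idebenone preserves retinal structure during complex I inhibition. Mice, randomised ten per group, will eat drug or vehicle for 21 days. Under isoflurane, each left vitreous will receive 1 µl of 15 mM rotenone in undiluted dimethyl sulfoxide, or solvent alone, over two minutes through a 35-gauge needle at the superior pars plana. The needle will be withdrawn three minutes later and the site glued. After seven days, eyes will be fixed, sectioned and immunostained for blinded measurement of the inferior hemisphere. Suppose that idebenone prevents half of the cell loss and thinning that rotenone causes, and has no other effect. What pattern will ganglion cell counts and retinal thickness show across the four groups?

The injection deserves a look, because a mouse vitreous holds only roughly 5 µl. One microlitre of neat dimethyl sulfoxide could briefly give something like 15 to 20% solvent, with more at the needle tip, and the puncture and pressure rise could add injury. However, the solvent diffuses away quickly, the fine needle and slow delivery limit trauma, and the inferior retina lies away from the entry site. The controls also receive the same puncture and solvent, so any background loss will not be attributed to rotenone. To obscure the pattern, it would have to destroy so much retina that rotenone had little left to damage. Modest, mostly local injury is much more likely.

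Reflux could also reduce the rotenone dose and shrink the lesion. The three-minute wait and glue should limit that, and residual leakage has no reason to differ by diet. With a nominal vitreous concentration of roughly 2 to 3 mM, far above that needed to inhibit complex I, a small leak would not remove the insult.

The two solvent-injected groups should therefore have the highest ganglion cell counts and thickest retinas, and should match each other, since idebenone has no other effect. Rotenone with vehicle diet should give the lowest counts and thinnest retinas, while rotenone with idebenone should fall about halfway between that group and the solvent controls. For illustration, if rotenone reduced counts to 60% and thickness to 80% of control, idebenone would hold them at about 80% and 90%. That pattern can fairly be read as partial structural protection against rotenone.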